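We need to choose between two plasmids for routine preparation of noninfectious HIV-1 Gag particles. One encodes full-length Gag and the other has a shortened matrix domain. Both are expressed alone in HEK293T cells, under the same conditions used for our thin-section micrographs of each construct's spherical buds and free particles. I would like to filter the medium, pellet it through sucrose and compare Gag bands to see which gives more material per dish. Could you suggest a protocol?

Your pellet comparison is the right assay. Bands can mislead when they are used to claim assembly by a mutant whose particles nobody has seen. HIV-1 Gag without the capsid N-terminal domain, for instance, gives a band from HEK293T cells that show membrane patches and no recognizable particles. You already have images of normal particles from both constructs under these conditions, so you can go straight to measuring yield.

1. Seed equal numbers of cells and transfect equal amounts of each plasmid, using your established conditions. Include an empty-vector dish to identify background bands.

2. Collect the same volume of medium from every dish at your usual harvest time. Lyse the cells and keep the lysates for an expression blot.

3. Clear the medium with a low-speed spin and pass it through a 0.45 µm filter, using the same filter type throughout.

4. Layer equal volumes over 20% sucrose and spin at about 100,000 × g for two hours at 4 °C. Remove the liquid carefully and resuspend all pellets in equal volumes.

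5. Run equal fractions on one gel, with a dilution series to confirm that the signals are in the linear range. If you blot, use an antibody against capsid, which both constructs retain, since a matrix antibody might miss the shorter protein.

6. Subtract background and calculate each construct's pellet signal per dish. Divide the shortened construct's value by the full-length value from the same day. The lysate blot will help you judge whether a difference follows expression, but the amount per dish is what matters for your choice.

7. Repeat with at least three independent transfections, so that one unusually good dish does not decide the matter.

No further microscopy is needed for this comparison. Adopt the plasmid that consistently gives more pelleted Gag per dish, and keep full-length Gag if they are indistinguishable.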